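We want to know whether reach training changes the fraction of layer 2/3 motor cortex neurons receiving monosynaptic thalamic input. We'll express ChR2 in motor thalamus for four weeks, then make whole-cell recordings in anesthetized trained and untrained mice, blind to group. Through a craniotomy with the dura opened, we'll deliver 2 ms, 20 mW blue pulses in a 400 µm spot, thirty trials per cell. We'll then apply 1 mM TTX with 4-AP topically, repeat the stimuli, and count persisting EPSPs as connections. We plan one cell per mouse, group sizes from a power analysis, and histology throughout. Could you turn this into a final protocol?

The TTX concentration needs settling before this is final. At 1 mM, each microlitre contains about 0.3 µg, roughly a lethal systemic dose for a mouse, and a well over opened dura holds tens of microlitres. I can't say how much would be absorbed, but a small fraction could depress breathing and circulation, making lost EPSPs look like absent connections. Diluting it could leave deep relay neurons firing, however, so I would keep 1 mM in a small, contained volume and watch breathing throughout.

The same scrutiny belongs on 4-AP, a convulsant. Would the measurement fail without it? Slice practice suggests so, and only trying it in animals could have shown otherwise. With about 20 mW over a spot like yours, direct thalamic EPSPs in vivo tend to survive topical TTX alone, whereas relayed ones disappear. Your first cells with short-latency responses will reveal whether that holds at your expression level.

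The final protocol therefore uses TTX alone. Collect thirty baseline trials, apply the drug, confirm that current steps no longer evoke spikes, and deliver the same thirty pulses. Score surviving EPSPs as connections while still blind, complete the histology, and compare the fractions with detectable direct input. Reserve 4-AP for the event that this known direct pathway goes silent despite adequate light and expression.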